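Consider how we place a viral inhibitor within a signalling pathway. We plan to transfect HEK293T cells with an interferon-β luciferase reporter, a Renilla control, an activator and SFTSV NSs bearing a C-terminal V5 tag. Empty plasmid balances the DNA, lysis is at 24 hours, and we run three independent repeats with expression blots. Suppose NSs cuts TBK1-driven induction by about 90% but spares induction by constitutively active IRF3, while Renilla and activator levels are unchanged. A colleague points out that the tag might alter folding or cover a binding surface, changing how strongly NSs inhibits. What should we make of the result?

I'll start with what the tag could physically do. V5 adds about fourteen residues, which might cover a nearby surface or disturb folding. Yet this protein still removes 90% of TBK1-driven induction, so it is clearly functional. To mislead me about position, the tag would have to create that selective activity or erase a separate one acting downstream of IRF3. The first is far-fetched, and the second, although possible, would leave the observed upstream block intact. A modest change in potency is more plausible and would not alter the placement.

Next I wonder whether the other ingredients could mimic inhibition. Transfection reagent and plasmid DNA stress cells, but the empty vector equalises that burden. An extra expression plasmid can compete for transcription and translation, but Renilla and activator levels are unchanged. Lysis buffer, plates and luciferase substrates are shared across conditions. If NSs poisoned firefly luciferase or shut down the interferon promoter generally, the IRF3-driven signal would fall too. Provided that signal is within the assay's linear range, it is a good internal control.

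I would conclude that NSs inhibits at the level of TBK1, or between TBK1 and IRF3 activation, while leaving already active IRF3 able to drive transcription. That fits the known sequestration of TBK1 by SFTSV NSs, although this assay alone does not show binding. The 90% figure belongs to this construct and dose, and an untagged comparison would matter if I wanted native potency, but the pathway assignment stands without it.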